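Dear Student,

Calcium indicators are meant to report when neurons fire. Yet in the mouse dentate gyrus, a memory region, strong expression of a sensitive, slow indicator makes neurons more excitable and can bring on seizures weeks later. A faster indicator at the lowest usable dose is the better choice.

Electrical pacing, likewise, is meant to make cultured heart cells comparable. It can also hide genetic differences in the length of each beat, probably because the stimulus arrives before differences in starting voltage develop. Each tool takes part in the activity it should only reveal. Now consider your proposal.

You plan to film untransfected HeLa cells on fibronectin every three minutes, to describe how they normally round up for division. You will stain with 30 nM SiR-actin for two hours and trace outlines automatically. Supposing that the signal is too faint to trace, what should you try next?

Your label sits on the structure doing the work, and pushing such a label harder tends to buy signal at the cost of normal behaviour. Actin is to your stain what firing is to the indicator. A brighter film could show irregular outlines that you would mistake for natural rounding, even with division running on time.

So resist raising the dose or adding the efflux blocker verapamil. In HeLa, 100 nM SiR-actin for six hours can produce aggregates and blebs, probably by stabilising filaments, and with verapamil blebbing can start within an hour. As the neuroscientists do, change the probe. SiR-XActin binds about a hundred times more weakly and labels evenly without those artefacts. Give your dividing cells 1 µM two hours before filming, without verapamil, and leave it in.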